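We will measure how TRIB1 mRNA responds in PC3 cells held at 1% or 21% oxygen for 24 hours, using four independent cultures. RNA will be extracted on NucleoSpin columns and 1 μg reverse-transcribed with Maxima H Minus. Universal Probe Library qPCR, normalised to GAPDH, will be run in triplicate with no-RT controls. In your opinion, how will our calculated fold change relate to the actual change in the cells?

What this calculation gives me is the fold change in TRIB1 divided by the fold change in GAPDH, so I need to ask whether GAPDH stays steady at 1% oxygen. It encodes a glycolytic enzyme and is a target of HIF-1, and 24 hours is ample time for its mRNA to accumulate. The response varies between cell lines, but my rough expectation for PC3 is a rise of 1.5- to 3-fold.

That is large enough to alter the conclusion. If GAPDH doubles, which is only one cycle, a true doubling of TRIB1 reads as no change, a fourfold rise reads as twofold, and unchanged TRIB1 appears to halve. All four cultures would share the bias, so they could agree closely on the wrong number.

I also wonder whether using 1 μg of RNA throughout protects the result. It doesn't, because dividing by GAPDH introduces the error however evenly the reactions are loaded. It does give me a useful check, though: consistently lower raw GAPDH Cq values in the hypoxic samples would reveal the induction and its approximate size.

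So I expect your calculated hypoxia-to-normoxia ratio to be lower than the true one, plausibly by about twofold, which would understate or hide an induction, or exaggerate a decrease. I would normalise instead to the geometric mean of two or three references outside the HIF response, with RPLP0, TBP and PPIA as candidates, after confirming that their Cq values hold steady at equal RNA input under both oxygen levels.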